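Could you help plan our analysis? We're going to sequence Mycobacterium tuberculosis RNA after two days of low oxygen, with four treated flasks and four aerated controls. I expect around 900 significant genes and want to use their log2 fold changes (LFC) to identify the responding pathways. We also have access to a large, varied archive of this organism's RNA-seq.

Ranking on LFC will favor habitually variable pathways, because their genes show larger changes. Use the archive to calculate each gene's plasticity, its standard deviation in log expression corrected for expression level. Among significant genes, look for a positive Spearman correlation with |LFC|. If present, LOESS-fit log10|LFC| on log10(plasticity), treating increases and decreases separately. Combine each residual e with its direction's average fit m as sign(LFC) × (10^e + 10^m). Better accuracy is unproven, so publish enrichment from both rankings, verify pathways you gain independently, and don't write off those you lose.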